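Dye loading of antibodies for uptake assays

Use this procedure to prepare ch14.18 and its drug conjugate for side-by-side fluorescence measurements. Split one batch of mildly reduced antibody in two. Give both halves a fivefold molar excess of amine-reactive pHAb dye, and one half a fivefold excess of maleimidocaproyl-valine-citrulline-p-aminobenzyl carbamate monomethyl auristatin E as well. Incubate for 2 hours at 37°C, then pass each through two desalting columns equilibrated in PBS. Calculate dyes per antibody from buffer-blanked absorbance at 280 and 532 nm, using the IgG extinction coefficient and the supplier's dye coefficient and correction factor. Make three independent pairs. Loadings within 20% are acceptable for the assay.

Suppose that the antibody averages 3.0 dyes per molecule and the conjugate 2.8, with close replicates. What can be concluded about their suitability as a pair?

The calculation takes the dye concentration from the absorbance at 532 nm and the antibody concentration from the absorbance at 280 nm, after subtracting the dye's contribution there. The conjugate also carries a drug and linker that this correction ignores, so any light they absorb could bias its ratio relative to that of the antibody.

At 532 nm there is no interference, because neither the auristatin nor its linker absorbs visible light. Their aromatic groups absorb mainly near 250 nm, with a weak tail at 280 nm of roughly 1,500 M⁻¹ cm⁻¹ per drug-linker, compared with about 210,000 M⁻¹ cm⁻¹ for IgG. A fivefold excess can attach at most five drugs per antibody on average, and the two desalting steps remove unattached reagent. Even complete coupling would therefore add only about 7,500 M⁻¹ cm⁻¹, or roughly 3 to 4% of the protein's absorbance.

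This would make the conjugate's protein concentration appear slightly high and its dye loading slightly low. Correcting for it would move 2.8 to about 2.9 at most, which is closer to the antibody's value and far too small a shift to affect a 20% acceptance limit. Any error in the shared IgG and dye coefficients affects both preparations almost equally and largely cancels in the comparison.

The measured difference is 0.2 dyes per molecule, or about 7%, and the close agreement among three independent pairs shows that the labelling is reproducible. The antibody and conjugate have comparable dye loadings, well within the 20% limit, and are suitable as a pair for the side-by-side uptake measurements.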